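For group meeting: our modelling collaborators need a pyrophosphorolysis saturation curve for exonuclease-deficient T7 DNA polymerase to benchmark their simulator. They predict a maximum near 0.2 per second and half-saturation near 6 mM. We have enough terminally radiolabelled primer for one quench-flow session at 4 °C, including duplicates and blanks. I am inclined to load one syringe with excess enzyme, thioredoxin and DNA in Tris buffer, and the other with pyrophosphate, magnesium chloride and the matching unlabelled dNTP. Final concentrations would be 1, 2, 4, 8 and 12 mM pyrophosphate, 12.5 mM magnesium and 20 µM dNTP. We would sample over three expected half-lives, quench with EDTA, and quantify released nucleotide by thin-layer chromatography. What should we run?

If the predictions hold, our rates will run from about 0.03 to 0.13 per second, so three half-lives take roughly 73 seconds at the lowest concentration and 16 at the highest. Mixing and EDTA quenching are easily fast enough. We only reach two-thirds of saturation, which leaves the maximum extrapolated, but we do bracket the predicted midpoint. Excess enzyme should remove binding and turnover from the measurement, and unlabelled dNTP should refill the primer end while diluting released label against reincorporation.

The bigger worry is what sits in our second syringe. With equal-volume mixing, it would hold 25 mM magnesium and up to 24 mM pyrophosphate. Magnesium pyrophosphate is poorly soluble, and that mixture is likely to precipitate while waiting to be fired. We would lose substrate and metal together, possibly obtaining a convincing plateau that reflects solubility. Duplicates could agree, and blanks would not expose it.

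Keeping the two apart until mixing cuts their contact to the reaction time. That means exposing the enzyme and DNA to magnesium beforehand, which should be tolerable with an exonuclease-deficient enzyme in the cold, and our blanks should reveal residual label release. The final mixture may still be supersaturated, though, and we cannot be sure that precipitation will take longer than our sampling. Free magnesium will also fall at the top of the series. Adding more would worsen precipitation, so the simulator should be given our actual totals.

We should put all the magnesium, at 25 mM, in the enzyme and DNA syringe, leaving pyrophosphate and dNTP in the other. Before using any labelled primer, we should mix unlabelled mock solutions at 4 °C and follow light scattering over each planned time course. We then run the series as designed, replacing any concentration that clouds within its sampling window with a lower one that stays clear.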